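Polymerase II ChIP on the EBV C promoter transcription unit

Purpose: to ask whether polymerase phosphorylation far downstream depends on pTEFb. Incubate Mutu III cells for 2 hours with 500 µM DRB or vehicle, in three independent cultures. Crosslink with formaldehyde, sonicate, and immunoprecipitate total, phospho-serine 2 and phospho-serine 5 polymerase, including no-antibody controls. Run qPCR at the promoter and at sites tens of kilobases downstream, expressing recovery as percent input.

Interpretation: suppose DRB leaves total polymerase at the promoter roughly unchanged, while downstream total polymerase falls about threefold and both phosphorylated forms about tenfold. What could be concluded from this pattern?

A high DRB dose could conceivably lower downstream signals by disrupting pre-initiation complex assembly. However, that should deplete promoter polymerase, which is unchanged, and reduced loading alone would lower total and phosphorylated polymerase in proportion. Instead, the threefold downstream loss indicates impaired elongation, and the tenfold loss of both phosphorylated forms means roughly threefold less phosphorylation per remaining polymerase. DRB preferentially inhibits CDK9, the pTEFb kinase, although inhibitor data alone do not show that CDK9 phosphorylates each site directly.

The pattern supports the conclusion that polymerase is still recruited to the C promoter, but needs pTEFb activity for efficient elongation and for normal serine 2 and serine 5 phosphorylation far downstream.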